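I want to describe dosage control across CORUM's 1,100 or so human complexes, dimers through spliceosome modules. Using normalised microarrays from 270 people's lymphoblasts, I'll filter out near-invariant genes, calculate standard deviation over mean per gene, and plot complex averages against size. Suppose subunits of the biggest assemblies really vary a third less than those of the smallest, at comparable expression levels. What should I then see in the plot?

Your signal starts as differences in transcript abundance between people, and the first place to lose some is the array. Background compresses variation and technical noise adds a floor, but at comparable expression levels these should act similarly on subunits of large and small complexes. As a rough illustration, true coefficients of variation of 0.15 and 0.10, each combined with independent noise of 0.05, become 0.158 and 0.112. That still leaves a 29% drop.

Next, your filter leaves the steadiest genes behind, which could preferentially remove subunits of large assemblies and raise their averages. To erase the trend, though, it would have to cut deeply into the expressed genes. Near-invariant array signals mostly come from probes sitting at background, and an expressed gene varying a third less than its neighbours is hardly invariant. I'd expect slight flattening at most, and the fraction removed at each complex size will show you how much is at stake.

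The surviving values then become complex averages. A dimer's average will scatter roughly three times as widely as that of twenty independent subunits, but averaging fewer genes doesn't shift the expected value. Sampling therefore widens the small end of the plot in both directions without creating a systematic slope, and the many small complexes will locate that end well. Related large complexes share subunits, so their points will cluster partly because they contain the same genes.

You should see a downward trend within a funnel, with a broad cloud of dimers and trimers narrowing to a lower band for the biggest assemblies. With variability calculated on linear intensities, that band should sit at about two-thirds of the small-complex average, or a little higher after noise and filtering. Some dimers will fall below the largest complexes, so read the effect from the centre of the cloud at each size.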